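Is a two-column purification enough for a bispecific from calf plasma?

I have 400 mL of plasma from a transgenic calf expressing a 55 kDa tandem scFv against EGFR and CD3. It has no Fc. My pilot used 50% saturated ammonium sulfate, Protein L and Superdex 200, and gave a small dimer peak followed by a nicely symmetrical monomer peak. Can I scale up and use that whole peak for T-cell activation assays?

Best answer: Add a Protein G column and keep the flow-through. Despite what binding charts say, Protein L eluates can contain bovine IgG, probably because plasma holds so much that slight retention matters. Protein G catches most of it, while your Fc-free product should pass through.

Neutralize the Protein L eluate and exchange it into PBS, pH 7.2, before loading. Measure bovine IgG by ELISA, calculate removal as 1 − (IgG mass after / IgG mass before), and check product recovery. Then run your Superdex.

That symmetrical peak can still hide a bovine kappa-chain species of about 50 kDa. Silver-stain about 500 ng of each fraction on a nonreducing 8% gel, and compare reduced samples. Disulfide-linked light-chain dimers should fall to about 25 kDa, while your product stays near 55 kDa.

Blot for product and albumin too, since nonreduced albumin runs close to your band. Albumin–product complexes mostly elute early, so leave out the dimer shoulder and pool only the cleanest monomer fractions. If kappa chains remain, check for interference using EGFR-negative target cells.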